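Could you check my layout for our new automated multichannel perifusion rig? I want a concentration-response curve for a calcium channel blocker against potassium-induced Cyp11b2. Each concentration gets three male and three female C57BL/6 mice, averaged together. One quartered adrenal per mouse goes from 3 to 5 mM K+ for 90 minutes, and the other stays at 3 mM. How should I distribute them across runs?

Fill all six places at each concentration with eight-week-old females, then spread the concentrations evenly across runs. Expect female fragments to double their Cyp11b2 and male fragments to show no detectable rise. Averaging them shrinks a one-cycle window to about half a cycle and adds scatter, whichever rig delivers the medium.

Feed a diet below 0.02% potassium the night before, as the established procedure does, though nobody has isolated its contribution. Set each channel to 37°C and 0.15 mL/min with carbogen-gassed medium. Program 30 minutes of equilibration, 60 minutes of blocker or vehicle, and your 90-minute step with treatment continuing. Include 10 nM tacrolimus as a control that should eliminate induction.

For each mouse, take ΔΔCt as stimulated minus control normalized Ct, and plot it against log concentration. Run vehicle alone first to confirm a value near −1.

The evidence on males is limited, so you could use spare channels to look for a stimulus that works in them. Keep those data out of the female curve.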